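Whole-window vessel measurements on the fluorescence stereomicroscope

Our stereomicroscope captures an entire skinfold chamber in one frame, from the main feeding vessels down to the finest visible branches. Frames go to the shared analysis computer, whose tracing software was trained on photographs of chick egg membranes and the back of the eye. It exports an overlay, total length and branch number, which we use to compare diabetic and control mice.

Inspect the trace inside the widest vessels before accepting any branch number. The software can turn one trunk into a lattice, inflating counts as much as roughly tenfold despite sound lengths and an attractive overlay.

1. Fix a rule on capillaries, because differing definitions also create disagreement.
2. Have one person mark wide-vessel regions and a fine-vessel region from each group before viewing overlays. This keeps the reference consistent and independent.
3. Magnify each trunk and expect one centerline, since loops and cross-links within a lumen are false.
4. Tally those false junctions, repeated markers on real forks, artifacts and misses separately, so you know which dominates.
5. Calculate automated/manual in matched regions, and plot manual minus automated against their mean, for both branches and length. A falling trend rules out subtracting a constant.
6. If false junctions are common or unequal between groups, hand count, retrain or use validated length. Otherwise, wider vessels could pass for richer branching.

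The tenfold figure has little evidence behind it, so rely on your own comparison.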